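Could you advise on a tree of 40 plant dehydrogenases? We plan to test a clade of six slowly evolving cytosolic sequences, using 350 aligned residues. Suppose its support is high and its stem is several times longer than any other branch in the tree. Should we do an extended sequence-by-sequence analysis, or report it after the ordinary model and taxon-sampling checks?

A group whose members share an incidental trait always makes me pause, because that trait may be driving the score. Slow-growing yeast, for example, gain little volume before committing to division and get mistaken for size-control mutants. In trees, slow sequences can probably be left together by ancestral similarity when faster ones attract each other.

That needs a weak historical signal, however, with internal branches short enough for chance matches on the surrounding long branches to outweigh them. Your stem is the longest branch of all. Your six are separated from everything else by many shared changes, far more than coincidence on those shorter branches would supply.

Take the ordinary route. Try another substitution model, vary the taxon sample, and report the clade with its support if it holds.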